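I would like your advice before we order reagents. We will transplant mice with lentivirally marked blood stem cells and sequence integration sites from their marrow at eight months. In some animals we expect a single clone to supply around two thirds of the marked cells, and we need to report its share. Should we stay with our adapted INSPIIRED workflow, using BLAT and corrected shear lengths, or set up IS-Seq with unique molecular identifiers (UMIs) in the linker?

Set up IS-Seq as a complete package, including its libraries, and count the large clones by UMIs. In transduced HL60 cells, adapted INSPIIRED's 95% BLAT identity cutoff can almost erase an occasional real site, even a dominant one. Corrected shear lengths can also report a three-quarters clone as about half. For mouse marrow these are risks to check, so build the checks in.

1. Make libraries with the IS-Seq linker, whose UMI consists of two random 6 nt blocks around a fixed anchor. Require an exact match to the anchor.

2. Align with BWA and set the mapping-quality threshold to 0. Require an exact match of the first three genomic bases, optionally require a 60 bp minimum match, and merge sites within 7 bp. The better recovery belongs to the whole package, so copy it before changing any part.

3. Mix DNA from a single-copy mouse clone into polyclonal mouse DNA at 100%, 75%, 50%, 10%, 1% and 0%, using 250 or 500 ng per library. Add a 30% mixture if intermediate clones matter. A good result does not guarantee recovery of every other site.

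4. Calculate each site's fraction as its UMI count divided by the total over all sites. Do the same for raw reads and corrected shear lengths. A length-based fraction far below the read fraction suggests saturation or PCR bias, and the mixtures show which count is closer.

5. Run your existing pipeline for comparison, refiltering the same alignments at 95%, 80% and no cutoff. Inspect any site that jumps. Steady values exclude only the cutoff, because that pipeline can largely miss a site at all three settings.

6. For clones at 1–10%, favour shear lengths, which usually do better there.

7. For the largest clones, allow for a shortfall of up to about ten percentage points. Report UMI fractions, or raw reads if the UMIs are unusable, since uneven PCR makes reads the second choice.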